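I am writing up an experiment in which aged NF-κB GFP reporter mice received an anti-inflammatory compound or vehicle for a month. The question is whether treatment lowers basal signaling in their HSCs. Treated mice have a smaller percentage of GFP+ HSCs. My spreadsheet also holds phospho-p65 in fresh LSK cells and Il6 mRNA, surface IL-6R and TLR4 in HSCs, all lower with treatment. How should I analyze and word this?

Most people would compare GFP+ percentages and report reduced signaling, and here that is right. That reading becomes unsafe when the percentage falls while endogenous activity rises or is unmeasured, because weak activity can escape detection and activated HSCs may differentiate out of the gate. Your phospho-p65, Il6 and receptor measurements all fell too, so the reporter is not concealing a rise. Compare treatment with vehicle, using mice or independent pools as replicates, show the readouts together with confidence intervals, and state that treatment lowered basal NF-κB signaling.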